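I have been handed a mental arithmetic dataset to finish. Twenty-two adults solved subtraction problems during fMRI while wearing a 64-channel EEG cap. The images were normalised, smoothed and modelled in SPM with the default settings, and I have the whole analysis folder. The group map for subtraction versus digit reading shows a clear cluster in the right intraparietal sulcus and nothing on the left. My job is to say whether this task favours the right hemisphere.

If I wrote "right-lateralised" today, I could be calling cortex inactive that was never tested. EEG equipment, probably the cables, can darken the images locally. SPM keeps only voxels above 80% of the global mean in every volume, and the group model keeps only those present in everyone. One person's dark patch could therefore delete the left sulcus. Neither a looser statistical threshold nor averages from the existing contrast images would bring it back.

So coverage comes first. I will overlay the group mask and all 22 first-level masks on the anatomy and calculate the fraction of each sulcus included. Then I will look for dark patches in every mean functional image and compare them with any holes and with the cable route. If coverage and intensity are intact, I need no correction.

If excluded cortex still has signal, I will work on the normalised, smoothed images:

1. I take each person's mean image, M.
2. I average these into a grand mean, G.
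3. I calculate C = G / M at each voxel, guarding against near-zero M.
4. I multiply all that person's smoothed volumes by C.
5. I refit the first-level and group models and confirm that the new masks cover both sulci.

This cannot fix darkening that everyone shares. If holes remain, I will lower the intensity threshold and supply an explicit brain mask.

Evidence for rescaling is thin, so I will regress the activation estimates on regional attenuation, 1 − M / G. A relationship would suggest lingering artefact, while finding none in 22 people would reassure me only a little.

Multiplication scales noise along with signal, so I must also compare temporal signal-to-noise ratio between hemispheres. Only then will I test left against right directly, in homologous regions with matched coverage. If the left has no usable signal, my answer is that it cannot be assessed.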